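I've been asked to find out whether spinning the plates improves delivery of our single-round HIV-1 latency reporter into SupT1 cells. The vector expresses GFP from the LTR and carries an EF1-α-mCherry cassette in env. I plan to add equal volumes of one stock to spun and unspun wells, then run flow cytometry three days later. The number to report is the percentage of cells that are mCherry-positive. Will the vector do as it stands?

That cassette position would matter if I were scoring latency. Between the tat/rev exons, it can deplete Tat and Rev and silence proviruses artificially. Labs' findings vary, so I would check tat/rev RNA against the unmodified parent and move the cassette downstream if levels were much lower. I would also match total infection between constructs, since higher doses can reduce latency.

But I'm only counting transduced cells, and mCherry has its own promoter, which needs neither protein. I'll use the vector unchanged and adopt whichever treatment gives the higher red percentage.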